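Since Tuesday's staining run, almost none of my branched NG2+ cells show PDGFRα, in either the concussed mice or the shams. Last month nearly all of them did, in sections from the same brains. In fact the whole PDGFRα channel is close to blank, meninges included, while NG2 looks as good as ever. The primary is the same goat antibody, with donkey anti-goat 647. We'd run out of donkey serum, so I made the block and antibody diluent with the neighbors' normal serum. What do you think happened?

My bet is that the neighbors' serum was normal goat serum. It is full of goat IgG, which your donkey anti-goat 647 binds just as it binds your primary. In the diluent, that huge excess soaks up the secondary, leaving almost none to find the PDGFRα antibody. NG2 is spared because its secondary recognizes a different species. The blank meninges, which should be strongly positive, and last month's results from the same brains both point to a staining failure. Check the label on their bottle first. Sheep serum would do much the same, because anti-goat antibodies cross-react strongly with sheep IgG.

Repeat on spare sections with fresh block and antibody solutions made with 5% normal donkey serum, keeping everything else as it was last month. If you can't wait for donkey serum, use 2 to 3% IgG-free BSA. Avoid milk and ordinary BSA, which can contain bovine IgG that anti-goat secondaries recognize. Discard any antibody dilutions made with the borrowed serum, and test one or two sham sections before committing the rest.

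If the bottle turns out to be from an unrelated species, suspect the secondary or the far-red imaging next. Put one of last month's slides on the microscope with the same settings. If that is also blank, check the laser, filters and detector. If it is still bright, stain test sections with a fresh secondary and, separately, a fresh aliquot of primary. That will also catch an antibody accidentally left out on Tuesday.

Tuesday's sections may be recoverable, since the primary is probably still bound. Soak off the coverslips if needed, wash extensively, reblock with donkey serum and apply fresh secondary. Goat IgG left in the tissue may raise the background, so use freshly stained sections for the concussion versus sham comparison, and leave Tuesday's PDGFRα counts out of the analysis.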